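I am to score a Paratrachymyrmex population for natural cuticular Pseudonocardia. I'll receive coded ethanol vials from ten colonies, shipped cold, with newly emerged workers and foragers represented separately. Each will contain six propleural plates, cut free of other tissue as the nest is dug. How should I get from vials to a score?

Abundance changes with worker age, but both age groups are covered. The obvious method is to extract everything in a vial, and bulk extraction can attribute to one structure whatever lay beside it. With whole ants, nearly identical gut Pseudonocardia gets called cuticular. With captives, strains picked up indoors get called native. Either would lengthen the host list falsely.

For that to happen, though, the other population has to reach my tube. These vials will hold only plates taken at the nest, with no guts and no time in captivity.

I'll simply extract each vial's contents, sequence 16S with the routine blanks, and score presence if the colonies are consistently positive.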